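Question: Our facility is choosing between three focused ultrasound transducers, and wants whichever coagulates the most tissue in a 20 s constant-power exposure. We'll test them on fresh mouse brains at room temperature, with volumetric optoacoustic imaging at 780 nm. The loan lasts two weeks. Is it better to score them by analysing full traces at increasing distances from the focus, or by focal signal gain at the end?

Best answer: Be careful about ranking devices on an output that their own success can suppress. Once a response bends back on itself, a powerful treatment and a feeble one can earn identical scores.

With brain at your wavelength, heat lifts the signal, but coagulation can then pull it down during the exposure, probably because less light penetrates the more strongly scattering core. A transducer that coagulates early could finish with less gain than one that merely warms, and you'd buy the wrong one.

Use full traces, and score how far out the heating curve is interrupted. Average fractional change in shells 0.25–0.5 mm thick, shaped to each transducer's axial-to-lateral focal ratio, h. Flag those that rise, break off, and fit a saturating exponential with R² below 0.95 during sonication. Calculate (4/3)πhr³ at both edges of the outermost flagged shell, and treat overlapping ranges as unresolved. The reversal isn't seen consistently across labs, so section a lesion from each transducer to check the scoring before the loan ends.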